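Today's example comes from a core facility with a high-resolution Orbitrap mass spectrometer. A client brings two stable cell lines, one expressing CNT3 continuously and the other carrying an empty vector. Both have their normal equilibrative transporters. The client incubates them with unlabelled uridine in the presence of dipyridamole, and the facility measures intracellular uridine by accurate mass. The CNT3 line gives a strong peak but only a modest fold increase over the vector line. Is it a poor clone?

A hasty verdict would blame the clone for something the buffer may have done. Look at the denominator. Dipyridamole blocks ENT1 and ENT2, and you might expect that to empty the control. But cells have uridine of their own, and closing the exits may keep it inside. No amount of mass resolution separates that uridine from the identical molecule you added. The CNT3 peak can grow while the control grows by a larger factor, and the ratio falls.

So what should the client do? Run both lines three ways: without inhibitor, with 5 µM dipyridamole, and with 50 nM nitrobenzylthioinosine, which blocks ENT1 and is the better starting bet. Normalise to protein, divide CNT3 by vector, and take the condition with the widest ratio. Only then judge the clone.

The trapping account has not been proven, so include dishes without added uridine under each treatment and see whether dipyridamole lifts them. Don't subtract them, or your denominator will wobble. And when the client returns with gemcitabine, which has no native pool, compare again. Dipyridamole might then be the winner.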